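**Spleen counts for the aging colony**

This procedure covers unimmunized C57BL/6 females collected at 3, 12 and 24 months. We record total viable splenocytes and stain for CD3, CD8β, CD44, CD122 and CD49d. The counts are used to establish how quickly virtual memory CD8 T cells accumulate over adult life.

1. Include anti-Ly49 (14B11) in a separate channel, because the CD44hi CD122hi CD49dlo gate also holds Ly49+ regulatory cells.
2. Divide that gate by Ly49 in every mouse. Regulatory cells peak near 12 months, inflating the apparent midlife gain, and seem T-bet-independent, so no fixed correction suits all ages or genotypes.
3. Record both subsets per spleen, calling only Ly49− cells virtual memory, so that their trends stay distinct.
4. Verify Helios enrichment among Ly49+ cells in a fixed aliquot, because results elsewhere are mixed and our colony may differ.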